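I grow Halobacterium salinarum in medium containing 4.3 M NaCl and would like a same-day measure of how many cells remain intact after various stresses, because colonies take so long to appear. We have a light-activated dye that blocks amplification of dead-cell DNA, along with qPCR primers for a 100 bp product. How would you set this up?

Brine weakens that dye, propidium monoazide, and the S-layer apparently obstructs it. Transfer the cells into 2 M NaCl, 25 mM KCl and 15% sucrose, which they tolerate. Before dyeing, give them 5 mM EDTA for 10 minutes to disaggregate the S-layer. Live cells keep their signal.

Also lengthen your product to about 580 bp. Expect dead-cell DNA to be delayed by over 10 cycles with both changes, but about 6 without EDTA and 3 with your primers. The evidence covers one strain, so check live and killed controls.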